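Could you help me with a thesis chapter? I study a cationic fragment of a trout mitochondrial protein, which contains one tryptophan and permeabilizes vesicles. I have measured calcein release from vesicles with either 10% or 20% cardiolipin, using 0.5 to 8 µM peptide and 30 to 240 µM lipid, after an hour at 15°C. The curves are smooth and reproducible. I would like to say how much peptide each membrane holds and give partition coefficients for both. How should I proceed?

Plan on one more experiment, using the peptide's own fluorescence to find how much remains in solution.

You could extract coefficients from your existing curves by plotting equally effective doses against lipid concentration. However, these equi-activity values are only apparent, even when the lines look perfect. They can run severalfold above tryptophan-derived values, possibly because leakage reflects insertion, translocation and defect formation as well as binding. A difference between your membranes therefore need not be a difference in affinity. Support for the size and direction of the gap is limited, so compare the two approaches yourself and do not borrow a correction.

Start by preparing both vesicle types without calcein. For each, set up a grid covering your peptide and lipid ranges as they were during incubation. Use your leakage buffer and wait the same hour at 15°C.

Next, record complete emission spectra with stirring and excitation at 280 nm. Subtract blanks of the same lipid composition and concentration. Include a lipid-free peptide standard of known concentration C, and fit it with a log-normal band, which usually peaks close to 355 nm. Call its amplitude A₀.

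Fit every mixture as two log-normal bands. The free band keeps the standard's position and width, with only its amplitude A adjustable. Allow the bound band's amplitude, position and width to change. You do not need to reach complete binding.

Calculate free peptide as F = CA/A₀. With total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L, and K = xW/F. The water concentration W is about 55.5 M at your temperature.

Then check that x falls between zero and P/L and that dynamic light scattering shows no aggregation at your concentrations. The method needs a bound band shifted to shorter wavelengths, roughly 330–335 nm for buried tryptophan.

Finally, compare the membranes at matching concentrations and interpolate within each grid. K can change non-monotonically with both peptide and lipid, so one coefficient per membrane could hide the difference you are after.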